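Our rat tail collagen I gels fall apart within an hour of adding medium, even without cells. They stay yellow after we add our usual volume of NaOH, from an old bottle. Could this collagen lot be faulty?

The NaOH is a much likelier culprit than the collagen. Yellow phenol red means the mix is still acidic, and collagen won't form a proper gel until it is near neutral. Old NaOH absorbs carbon dioxide and loses strength, so your usual volume may fall short.

Make fresh 1 M NaOH. On ice, combine the collagen, 10x medium and water, then add the NaOH a microlitre or so at a time, mixing until it stays salmon pink. Check for pH 7.2 to 7.4 on a strip, then set at 37°C for 45 to 60 minutes before running warm medium gently down the wall.

To confirm, make two small gels from the same collagen, one with each NaOH bottle. If only the fresh one turns pink and holds, you have your answer. If both stay yellow, recalculate the volume, since a different collagen lot or 10x medium can need more base. Including 10 to 20 mM HEPES makes the endpoint easier to hit.

If a neutral gel still falls apart, check the stock concentration and aim for 2 to 3 mg/mL final. Only then would I suspect the collagen, particularly if it has been frozen or left warm, and compare it with a borrowed bottle before requesting a replacement.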